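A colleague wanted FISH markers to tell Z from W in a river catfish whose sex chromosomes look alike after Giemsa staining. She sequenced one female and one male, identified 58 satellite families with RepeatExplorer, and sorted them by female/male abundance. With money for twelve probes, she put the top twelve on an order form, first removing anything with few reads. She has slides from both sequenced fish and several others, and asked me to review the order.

I would replace at least half of this order. If A, Z and W are a family's amounts on the autosomes and each sex chromosome, her ratio is approximately R = (A_female + Z + W) / (A_male + 2Z). Plentiful autosomal copies hold R near 1 even when W carries a bright block. Equal amounts on different arms of Z and W also give 1, yet make an excellent marker. Meanwhile, her top hit could be an autosomal cluster that happens to be larger in this female. Such differences can span megabases, so filtering on reads or absolute excess will not remove them.

She should rebuild the order as follows.

1. Normalize abundances to library size and recalculate R. Restore rare families, even below 0.02% of the genome, with R ≥ 2 or no male reads. They are noisy but can be W-exclusive.
2. Give at most six places to families with R ≥ 2, no male reads or R < 0.75. Take the most abundant in each direction, then rarer ones.
3. Fill the other places regardless of R. Begin with families known from relatives' sex chromosomes, then those sharing a supercluster with ribosomal DNA, especially if silver staining puts a nucleolar organizer on the sex pair.
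4. Complete the set with clearly tandem families, including both the most abundant and some at roughly 0.1–0.25% of the genome. The largest may be diagnostic, dispersed or on every centromere, which hybridization will reveal.
5. Hybridize several fish per sex, including the sequenced pair. Score arm, position, site number and intensity. Orient shared signals with a second marker in another color, and confirm consistency, since Z sites vary too.

The split and abundance guides are judgment calls drawn from few species, and support for rare families comes from just one. If her Z and W have barely diverged, no satellite may separate them.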